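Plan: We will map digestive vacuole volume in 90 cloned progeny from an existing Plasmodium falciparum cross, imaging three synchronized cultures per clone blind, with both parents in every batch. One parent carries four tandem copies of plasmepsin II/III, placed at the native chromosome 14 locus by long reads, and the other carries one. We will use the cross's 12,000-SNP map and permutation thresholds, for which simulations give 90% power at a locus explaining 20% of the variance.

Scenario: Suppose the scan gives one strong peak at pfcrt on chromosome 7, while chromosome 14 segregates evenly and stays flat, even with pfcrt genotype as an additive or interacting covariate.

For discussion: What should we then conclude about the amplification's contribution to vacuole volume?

Our scan tests which parent's chromosome 14 segment each clone inherited. It tests the amplification only to the extent that this segment still predicts copy number. Tandem copies can be lost or gained by unequal recombination during meiosis or later culture without changing any flanking SNP, and a costly amplification may be selected against without drug. Some progeny we label as carrying four copies could therefore carry two or one.

Several other explanations for a flat result look unlikely. The long reads place the copies at the native locus, so we are looking in the right region. Even segregation rules out a shortage of either parental haplotype. The covariate scans argue against pfcrt masking a large effect, although we have less power for interactions. Blind imaging, synchronization and parents in every batch limit measurement artifacts, and the strong chromosome 7 peak shows that our phenotype can be mapped.

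None of that tells us how many copies the progeny had when we imaged them. The long reads describe the parent, and even segregation describes the SNPs. Our 90% power also assumes that the markers track the causal variant. A few changed arrays would cost little, but widespread contraction could flatten a real effect. We cannot tell from these data how often that happened, so it is a credible risk rather than our presumed explanation.

We can be confident in a major locus at or near pfcrt, and reasonably confident that the chromosome 14 haplotype has no large effect. We should withhold a conclusion about the amplification until we have measured plasmepsin II/III copy number by digital PCR, using DNA from the imaged cultures, and tested volume against that number with pfcrt in the model. If the clones retain the expected one and four copies, the negative result stands, and the amplification is unlikely to explain a fifth or more of the variance in this cross under our conditions, though smaller effects remain possible. If the copies have shifted, the direct test should replace the flat scan as our evidence.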